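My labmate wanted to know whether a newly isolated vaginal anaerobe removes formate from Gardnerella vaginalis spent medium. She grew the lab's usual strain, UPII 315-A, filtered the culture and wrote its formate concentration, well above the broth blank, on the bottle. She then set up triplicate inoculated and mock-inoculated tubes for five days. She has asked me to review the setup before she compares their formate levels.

Spent medium reflects the working pathways of the exact strain that made it. This causes trouble with the type strain, ATCC 14018, whose pyruvate formate-lyase gene contains a premature stop and whose cultures gain no detectable formate for a recipient to consume. Your labmate, however, used UPII 315-A, which secretes formate like other Gardnerella, and the value on her bottle confirms production in this batch. Her donor needs no further screening. She should proceed as planned, subtracting formate in the inoculated tubes from that in the mock tubes to obtain net consumption.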